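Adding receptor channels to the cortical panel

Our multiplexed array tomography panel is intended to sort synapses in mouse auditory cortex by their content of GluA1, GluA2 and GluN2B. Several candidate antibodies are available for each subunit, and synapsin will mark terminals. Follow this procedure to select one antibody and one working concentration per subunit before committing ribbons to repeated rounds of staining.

1. Run each candidate at its working dilution and 5- and 25-fold weaker, leaving synapsin and acquisition unchanged. This isolates the effect of concentration.
2. Include an antibody omission and a rescoring with synapsin moved a few micrometres. Candidates must clearly exceed both, since background and coincidence also produce pairs.
3. Log synapse density alongside the fraction of puncta adjoining synapsin. With some validated glutamate receptor antibodies in this tissue, a hundredfold dilution leaves the fraction about level but only a half to an eighth of the detections. A missed subunit puts a synapse in the wrong class.
4. Select the most dilute stain that retains density. Override this only for a fraction gain above roughly 15 percentage points, because smaller movements are ordinary drift.
5. Order candidates for the same subunit chiefly by fraction, which agrees well with expert assessment. Use density for close calls only now, since before titration it also reflects dilution. Drop any reporting far more than about 1 synapse per µm³.
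6. Examine each leader by eye and on knockout tissue, since coming first does not guarantee specificity. Enter those that pass into the panel at their step 4 dilutions.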